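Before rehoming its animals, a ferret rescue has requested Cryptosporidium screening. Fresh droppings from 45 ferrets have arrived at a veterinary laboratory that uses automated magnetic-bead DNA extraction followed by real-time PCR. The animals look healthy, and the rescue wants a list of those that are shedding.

Pilot a solvent wash before extraction. Under a fume hood, shake 100 mg of droppings in 1 mL of chloroform:methanol (2:1), spin, remove both liquid phases, and extract the solids after drying at 40°C. The reasoning is that beads can carry over fecal inhibitors, which delay amplification and hide light shedders. Lipids enter the solvent, whereas DNA largely remains in the solids. The benefit, around three cycles, is known from cats, so compare washed and unwashed ferret aliquots. Keep the wash if a control spike amplifies earlier and known positives amplify no later.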